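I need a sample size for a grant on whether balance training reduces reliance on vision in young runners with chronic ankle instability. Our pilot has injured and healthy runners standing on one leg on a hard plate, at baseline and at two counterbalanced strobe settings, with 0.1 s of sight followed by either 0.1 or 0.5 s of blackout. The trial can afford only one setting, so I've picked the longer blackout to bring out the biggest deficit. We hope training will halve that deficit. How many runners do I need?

Settle the setting first, because the longer blackout may leave you almost no deficit to halve. It raises the blocked share, blackout/cycle, from 50% to 83%, but also cuts the flicker rate, 1/cycle, from 5 to about 1.7 Hz. Healthy runners will probably sway similarly under both, whereas injured runners may stand out mainly under the faster one. That possibility is only weakly established, so check your pilot.

For each runner, calculate 100 × (strobe − baseline) / baseline using total sway velocity. Estimate the injured-minus-healthy gap separately at each setting, test the interaction two-sided, and see whether retries could account for it. Favor the faster setting unless your data point the other way.

For 80% power at a two-sided 5% level, you need approximately 16 × (SD/Δ)² runners per arm. Here Δ is half the gap at your chosen setting, and SD is the standard deviation of injured runners' percent changes. Use a conservative gap, since picking the best pilot result inflates it, and allow for dropout. A setting that shows half the gap needs four times the runners.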